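The strongest setting is often not the most productive, because unwanted processes speed up along with the wanted one. Consider microbes engineered to make an alcohol from an acid. Leftover acid seems to demand a faster first enzyme, yet a much slower one can give more product and better growth in a fermenter. Possibly the fast enzyme floods cells with a harmful intermediate that reverts to acid.

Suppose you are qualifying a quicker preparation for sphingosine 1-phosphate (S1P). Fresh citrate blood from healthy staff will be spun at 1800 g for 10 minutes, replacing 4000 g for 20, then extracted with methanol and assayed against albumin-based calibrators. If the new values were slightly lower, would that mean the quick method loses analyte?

That reading takes the most forceful method as the standard of truth. Like a poor alcohol yield, extra S1P can signal either too little drive or too much, although the mechanisms differ. Weak spins leave platelets, while hard ones possibly press S1P from erythrocytes. You might therefore reject the cleaner preparation.

Twenty minutes at 2000 g or higher can itself raise S1P a little, so a lower value need not mean loss. This is not found everywhere, so verify it here.

1. Divide each donor's fresh blood between both settings.
2. Count platelets, and expect the moderate spin to read lower only if they are cleared.
3. Calculate exp(mean(ln(new/old))) with its confidence interval.
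4. Multiply the old reference mean by that factor.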